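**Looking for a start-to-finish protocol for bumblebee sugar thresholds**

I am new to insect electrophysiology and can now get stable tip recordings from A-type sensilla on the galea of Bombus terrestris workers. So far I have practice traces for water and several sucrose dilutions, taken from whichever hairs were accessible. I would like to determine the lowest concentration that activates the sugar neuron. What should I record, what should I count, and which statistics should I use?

**Top answer**

The most important decision is to take the threshold from hairs 1–3, counting from the tip, in every bee.

Plain water drives hairs 4–6 harder, and sorting has not separated that activity from the main sugar neuron's. Sugars that do not stimulate the hair, such as lactose, switch it off above about 10 mM. If sucrose does the same, the background shrinks as the sugar response grows. Subtracting water or adding a position term then understates the response, while ignoring water mistakes background for detection. Sampling all six evenly exposes half your recordings to this error.

1. **Run a pilot.** The positional pattern rests on limited evidence from one subspecies, so apply water to all six hairs to confirm which are quietest. Use a lactose series to follow any remaining background, and settle the positions before looking at sucrose data.
2. **Keep to those hairs.** Omit any traces you already have from 4–6.
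3. **Apply the solutions.** Give each hair demineralized water and then the sucrose series, resting it at least three minutes between contacts. Expect a threshold around 10 mM, and include finer steps below that because it may be lower.
4. **Count spikes.** Use the window from 0.1 to 1.1 seconds after the contact artifact.
5. **Assign spikes by timing.** Shape is unreliable. The main neuron fires singly or in bursts with 5–10 ms intervals. A doublet under 2.5 ms, within a burst or at its end, includes another neuron's spike, which you should discard.
6. **Model the per-hair counts.** Fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, entering concentration as a factor and selecting the error distribution through residual checks.
7. **State the threshold.** Give the lowest concentration significantly above water after correcting for multiple tests, together with the next step down.

The result describes these hairs and may differ from what the bee detects behaviorally. For another species, appendage or sensillum type, map the water responses afresh.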